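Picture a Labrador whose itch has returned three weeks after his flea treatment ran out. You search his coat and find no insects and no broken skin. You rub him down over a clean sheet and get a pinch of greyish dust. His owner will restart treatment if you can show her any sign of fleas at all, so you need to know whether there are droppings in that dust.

Most of us would put the lot under the microscope in oil. Yet tiny fragments hide among debris, and in dogs you may miss nearly half the detectable positives. Wet paper catches more traces, probably because the blood spreads outwards. So halve the dust while it is dry. Scatter half on white blotting paper, add three drops of water, let it dry for ten minutes, tap off the debris and look for reddish halos. Examine the other half microscopically in liquid paraffin. One halo or one dark red, comma-shaped or round particle is enough, whichever half provides it.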